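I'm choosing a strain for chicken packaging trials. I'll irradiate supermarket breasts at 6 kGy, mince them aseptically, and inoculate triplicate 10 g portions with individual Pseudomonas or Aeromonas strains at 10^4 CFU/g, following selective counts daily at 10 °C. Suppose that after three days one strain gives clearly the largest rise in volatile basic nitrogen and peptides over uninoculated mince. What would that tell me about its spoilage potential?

Volatile basic nitrogen and peptides also rise through the meat's own enzymes, which survive 6 kGy, and a few organisms may survive too. However, your uninoculated mince shares both sources, so subtracting it accounts for that background. The dose should cut the native flora by several logs, leaving an inoculum of 10^4 CFU/g with a large head start. Three days at 10 °C is also long enough for a vigorous strain to reach roughly 10^8 CFU/g, where protein and amino acid breakdown becomes readily measurable.

Your daily counts will help explain the lead. If the strains reach similar numbers on a similar schedule, the winner is more active per cell. If it gets there sooner, faster growth is contributing. Both are real components of spoilage potential.

The result would therefore tell you that this strain has the greatest potential of those tested to spoil chicken through protein breakdown and volatile base production under your storage conditions, making it a sound choice for the packaging trials.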